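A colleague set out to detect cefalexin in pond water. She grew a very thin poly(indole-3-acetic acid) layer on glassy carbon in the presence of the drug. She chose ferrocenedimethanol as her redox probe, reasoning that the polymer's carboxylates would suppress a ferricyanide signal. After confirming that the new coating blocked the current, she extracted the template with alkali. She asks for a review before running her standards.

The suppression she avoided is what this readout needs. Extraction thins and opens the coating, which may then barely impede ferrocenedimethanol, leaving rebinding almost invisible. Her blocking check came too early to reveal this.

She should try 10 mM ferricyanide at pH 7.4 and confirm that the extracted peak, I₀, lies well above the coated value but clearly below the bare one. After rebinding, she should read I and compare (I₀ − I)/I₀ with a non-imprinted control. Support for this preference is limited, so that drop and its margin over the control should decide.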